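A capture assay is meant to tell you how well bacteria carrying a nanobody grab harmless virus particles by their envelope protein. Particles without that protein serve as the blank. Unfortunately, they cling anyway, probably to the bacteria's sugar-binding proteins. Whenever your zero contains a signal of its own, the real effect looks too small.

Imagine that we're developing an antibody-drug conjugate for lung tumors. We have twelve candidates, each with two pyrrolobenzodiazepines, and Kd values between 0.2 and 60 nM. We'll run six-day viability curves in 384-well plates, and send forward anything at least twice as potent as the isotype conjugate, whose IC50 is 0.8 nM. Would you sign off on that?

Twofold sounds generous, but our zero is again doing what we're trying to measure, and will swallow small effects. The isotype is our clinging particle. Estimate occupancy as C/(C + Kd), and at 0.8 nM the weakest binder manages about 1%. It probably never gets to show its targeting. And here is something the analogy can't give you: although the evidence is narrow, a conjugate that ties with isotype can be the best in animals.

You can quiet the particles with a competing sugar, but here you change how you select. Advance on specific binding and internalization, preserving a range of affinities. Run xenografts with the isotype, cutting doses threefold until differences emerge. Then allow at least three weeks for clearance differences, and six to seven for regrowth.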